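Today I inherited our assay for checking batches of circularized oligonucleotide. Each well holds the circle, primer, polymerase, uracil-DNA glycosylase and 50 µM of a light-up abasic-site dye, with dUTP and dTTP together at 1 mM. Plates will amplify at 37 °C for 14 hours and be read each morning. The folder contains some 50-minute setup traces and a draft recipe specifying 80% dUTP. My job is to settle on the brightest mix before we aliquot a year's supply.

The reading that matters comes at 14 hours, and nothing in the folder goes past 50 minutes. In this chemistry the order changes with time. Plenty of uracil gives a head start lasting around 100 minutes, yet mixes below about 2% dUTP tend to be brighter in the end. Repeating the short traces would only make me more confident in the early leader.

The dye budget also makes me doubt 80%. If the whole 1 mM is consumed, sites outnumber my 50 µM dye above 5%. Neighboring dyes may quench each other too, although the mechanism is unsettled and I cannot calculate the optimum from it.

I will pencil in 1% and set up 0, 0.5, 1, 2, 10, 80 and 100%, all at the same 1 mM total. The reader will log the entire 14 hours. After subtracting the wells without dUTP, I will rank the last readings and look for low-fraction curves still climbing while the others level off. If 0.5% wins, I will go lower. Our circle may have its own optimum, so aliquoting waits until I have replicated the winner and its neighbors.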